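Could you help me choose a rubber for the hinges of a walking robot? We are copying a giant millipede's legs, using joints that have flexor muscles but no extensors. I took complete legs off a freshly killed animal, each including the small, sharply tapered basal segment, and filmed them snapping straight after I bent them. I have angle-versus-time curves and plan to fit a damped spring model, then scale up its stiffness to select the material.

That tapered basal segment, the coxa, was still on every leg you filmed. A narrow coxa can retain hemolymph without a clamp or clot. Bending then pressurizes the fluid, which reopens the joints. A spring model could fit your curves well while assigning the hinge a stiffness that really comes from a fluid-filled leg. Settle this before buying rubber.

1. Keep freshly killed, relaxed material in buffered saline. Use ethyl acetate vapor, which leaves muscles flaccid, since ethanol fixation shortens them. Examine the coxal opening.
2. Film an attached leg with and without raised trunk pressure. Use comparable bends from here on.
3. Detach it with the coxa intact and bend it repeatedly, noting trial order. Gradual slowing may mean leakage.
4. Cut off the coxa and film again. This comparison matters most. If a snap becomes a creep lasting seconds, internal pressure was probably doing the work.
5. Isolate a joint by cutting through the middle of the segment on each side, leaving both ends open. Only if it still extends quickly do you have good grounds for copying a strong spring.
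6. If it does extend, sever the ventral membrane and spare the dorsal hinge. Loss of extension identifies that membrane as the likely part to imitate.

A stone centipede's joint can keep its speed in isolation, but in your millipede I would expect little recoil. In that case, a faithful model is a closed, fluid-filled limb pressurized by its own flexion. Rubber hinges might still work, but your curves would not specify them.

The evidence behind this expectation is sparse and includes no pressure readings. Cuts also cause damage, and time ratios do not give shares of force. Obtain your design values by measuring joint torque over a range of angles at controlled pressures. Remember, too, that a walking animal may get help from trunk pressure or ground contact.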